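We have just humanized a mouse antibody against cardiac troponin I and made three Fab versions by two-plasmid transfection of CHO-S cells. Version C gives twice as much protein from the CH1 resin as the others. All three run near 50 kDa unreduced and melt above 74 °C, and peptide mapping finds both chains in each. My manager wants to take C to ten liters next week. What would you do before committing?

I would find out whether C's extra protein is Fab. Some humanized Fd (VH-CH1) chains form covalent pairs that escape BiP and are secreted efficiently, even when light chain is available. They count toward CH1 yield and have Fab-like size and stability. Peptide mapping would still find both chains in a mixture.

1. Before scaling up, submit all three versions for intact LC-MS without reduction. Compare the peaks with calculated Fd–light, Fd–Fd and light–light masses, corrected for modifications and a loss of 2 Da per disulfide.
2. In parallel, express and purify each Fd by itself. A substantial dimer yield identifies a susceptible sequence.
3. For affected batches, resolve the reduced chains and measure the calibrated Fd:light molar ratio, R. When only Fab and Fd dimer are present, (R−1)/(R+1) gives the dimer share. It could be minor or approach half, so rank the versions again by actual Fab yield.
4. If your favorite contains dimer, test a fivefold light-chain plasmid excess at small scale, and confirm pairing and troponin binding before committing.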